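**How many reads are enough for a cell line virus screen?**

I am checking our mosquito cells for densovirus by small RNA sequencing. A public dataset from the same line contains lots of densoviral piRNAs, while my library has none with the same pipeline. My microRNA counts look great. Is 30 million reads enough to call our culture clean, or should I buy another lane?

**Best answer:** Spend the money on PCR. Two stocks of one line can both carry densovirus while only one makes detectable viral small RNAs. How often this happens is unknown, but another lane cannot find RNAs that were never produced. The public dataset actually gives you reason to suspect your cells.

Extract DNA from your own culture and run two viral amplicons, with a host gene, a known positive and a blank. Believe a confirmed positive despite your zero reads. Say "virus not detected" only after a controlled negative, and "undetermined" meanwhile.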